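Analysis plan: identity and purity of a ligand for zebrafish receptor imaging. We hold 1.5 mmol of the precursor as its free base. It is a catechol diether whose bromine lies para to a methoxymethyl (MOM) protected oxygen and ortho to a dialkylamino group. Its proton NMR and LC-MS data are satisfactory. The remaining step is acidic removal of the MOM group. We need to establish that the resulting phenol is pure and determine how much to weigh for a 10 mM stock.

Deprotect with HBr, so that the acid matches the ring halogen. Customary methanolic HCl can both remove this bromine and replace it with chlorine. Protonation of the electron-rich ring probably lets halide carry bromine away. Chloride then creates a chlorinating mixture, whereas bromide gives Br₂, which can restore the ligand.

We will dissolve the precursor in 15 mL of dry methanol, cool to −60 °C and slowly add 0.45 mL of acetyl bromide. After 30 minutes cold and about 12 hours at room temperature, we will confirm conversion and evaporate to the hydrobromide without aqueous workup. Chloride sources and electron-rich scavengers are excluded. Because precedent is narrow, a small portion will go first, with the amounts scaled down.

Acceptance will depend on LC-MS, since the chloro compound shares the ligand's aromatic NMR splitting. Counting from the ⁷⁹Br ion, we will search 44 units lower for a 3:1 chlorine pair and 78 lower for a halogen-free ion. Halide analysis will establish the salt's formula weight before we prepare the stock.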